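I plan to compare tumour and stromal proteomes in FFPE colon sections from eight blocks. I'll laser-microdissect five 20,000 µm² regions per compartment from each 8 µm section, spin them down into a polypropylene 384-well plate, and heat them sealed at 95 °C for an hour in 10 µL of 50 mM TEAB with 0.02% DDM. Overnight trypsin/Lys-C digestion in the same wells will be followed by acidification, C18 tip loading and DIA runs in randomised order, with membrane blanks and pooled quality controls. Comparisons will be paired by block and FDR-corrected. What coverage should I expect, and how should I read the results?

Five regions give me 0.1 mm² per compartment, or 0.8 nL of tissue when pooled in one well. That is several hundred to a thousand tumour cells and perhaps 100 ng of protein before losses, with less cellular material in stroma. This is comfortable for sensitive DIA, although depth will depend heavily on the instrument.

Adsorption is a risk at this scale, but DDM and digestion in the collection well already limit it. An hour at 95 °C should reverse enough crosslinking for digestion, and pairing absorbs much of the variation in fixation between blocks. A sealed 10 µL volume should tolerate the heating, TEAB suits both enzymes, and so little DDM is unlikely to trouble the C18 step. A failed collection would show up as low total signal, while the blanks, pooled controls and randomisation cover background and drift.

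Interpretation is where I could more easily go wrong. Stroma contains more matrix and fewer cells per area, so normalised differences describe tissue composition and cannot establish regulation within a cell type. A protein undetected in stroma may simply be below the detection limit. I expect EPCAM and keratins 8 and 18 to favour tumour, and collagens, lumican and vimentin to favour stroma, with some mixing at the boundaries. My sample size is eight pairs, assuming separate patients, so large, consistent differences should survive FDR correction while subtle ones may not.

I'll go ahead as planned. My rough expectation on a recent instrument is 3,000 to 5,000 protein groups per tumour sample and 2,000 to 4,000 in stroma, possibly half that on an older one. I'll read significant hits as relative enrichment between compartments and leave nonsignificant ones unresolved.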